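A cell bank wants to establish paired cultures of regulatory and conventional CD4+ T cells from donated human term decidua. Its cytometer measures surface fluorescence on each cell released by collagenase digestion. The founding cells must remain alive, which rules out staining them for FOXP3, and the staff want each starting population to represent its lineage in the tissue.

Select the regulatory founders as CD25-high CD26-low, ignoring CD127. This rule follows from how the signals arise.

Surface staining reflects both lineage and cell state. In blood, low CD127 tracks regulatory identity well enough to keep using it with CD25. In decidua, where effector states predominate, some Tregs display CD127. If that fraction is f, a CD127-low gate recovers at most 1 − f, however pure it looks. CD26 stays low on Tregs and marks most conventional cells, so it offers a better second axis.

Similarly, PD-1 rises in both lineages and cannot assign either. PD-1-high FOXP3-negative cells are probably effectors, so the conventional founders should span CD25-low/intermediate, stopping short of the Treg boundary.

Because f is poorly known and reports conflict, test both gates on fixed aliquots from several donors. Let T count all FOXP3+ Helios+ CD4+ cells, G all gated cells, and B those in both groups. Balance purity, B/G, against recovery, B/T. The sort only enriches, so check the cultures for identity and suppression separately.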